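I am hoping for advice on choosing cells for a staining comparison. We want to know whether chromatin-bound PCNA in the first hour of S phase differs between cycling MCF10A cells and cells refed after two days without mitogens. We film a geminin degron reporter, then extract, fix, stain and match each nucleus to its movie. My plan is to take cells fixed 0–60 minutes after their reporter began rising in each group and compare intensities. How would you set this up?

Change the window for the refed group first. In cycling cells, reporter onset roughly matches the start of replication, but after starvation detectable synthesis follows about an hour later. Your selection would compare replicating cells with cells that mostly have no detectable synthesis yet, so a PCNA difference could simply reflect stage.

1. Film sister wells for both conditions. While many cells are entering S phase, give a 10–15 minute EdU pulse and fix at once.
2. Locate onset, t0, by fitting F(t) = a + b·t + c·max(0, t − t0), identically in the EdU and PCNA wells.
3. Group cells by time since onset in 20–30 minute bins, aiming for over 50 cells each.
4. For each condition, define d as the time when median EdU rises and remains above reporter-low G1 cells.
5. Compare PCNA in cells fixed between d and d + 60 minutes after onset.

Expect windows near 0–60 minutes for cycling cells and 60–120 for refed cells. The hour is a thinly supported population estimate, so confirm it across your replicates and check that your conclusion survives modest shifts of the window.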